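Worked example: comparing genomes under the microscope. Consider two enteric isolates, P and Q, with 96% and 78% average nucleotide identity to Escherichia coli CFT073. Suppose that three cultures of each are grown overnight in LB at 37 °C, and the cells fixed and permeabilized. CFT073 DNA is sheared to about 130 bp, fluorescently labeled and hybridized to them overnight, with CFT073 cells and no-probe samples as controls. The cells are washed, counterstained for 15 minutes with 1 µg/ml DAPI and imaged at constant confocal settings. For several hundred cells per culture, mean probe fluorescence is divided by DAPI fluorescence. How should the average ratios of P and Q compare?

I start with what the two signals measure. Probe fluorescence reflects how many CFT073 fragments remain paired after washing, while DAPI roughly reflects how much DNA is present. At 96% identity, a 130 bp fragment carries about five mismatches, and at 78% it carries about 29. Using the rough rule of 1 °C of melting temperature per percent mismatch, P's duplexes lose about 4 °C and Q's about 22 °C. Most shared sequence in P should therefore hold probe under ordinary stringency, while Q should hold it mainly in conserved regions. Q also probably shares fewer genes with CFT073.

Could differences in DNA content mimic or hide this? Chromosome number varies with growth phase, but an extra chromosome adds both probe targets and DAPI sites, so it largely cancels in the ratio. All the cultures are also overnight LB cultures, likely in stationary phase. Residual differences from packing, permeability or base composition might plausibly shift the ratio by tens of percent, whereas they would need to be severalfold to erase the expected gap.

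I also consider signal that doesn't track overall relatedness. Conserved ribosomal sequences, including any surviving rRNA, and nonspecific binding could light up both isolates, and the no-probe samples measure only autofluorescence. This would raise Q's floor and narrow the gap, but gives no reason to expect a reversal. If there were no sequence discrimination at all, I would see P, Q and CFT073 with about the same ratio.

I expect P to have a clearly higher average ratio than Q, probably by severalfold. P should sit somewhat below the CFT073 control, because of mismatches and missing strain-specific genes, and Q should sit much nearer background. The ratios should rank relatedness correctly, but will not be proportional to 96 and 78.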